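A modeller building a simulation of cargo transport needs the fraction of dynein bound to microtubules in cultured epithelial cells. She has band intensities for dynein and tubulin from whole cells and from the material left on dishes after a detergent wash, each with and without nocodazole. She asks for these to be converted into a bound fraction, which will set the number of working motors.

A residue band sums every retained pool, so R = M + B, where M is microtubule-bound protein and B is the remainder, including nuclei. Hence R(vehicle) − R(drug) = microtubule loss − background gain. Subtraction isolates the loss only if B stays constant. Yet nocodazole raises residual dynein, dynactin, BICD2 and LIS1 while tubulin falls, apparently through recruitment to the nuclear envelope. Her calculated fraction could therefore be negative. Withhold that parameter, image both conditions before and after extraction to check relocation in her cells, and measure microtubule binding independently.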